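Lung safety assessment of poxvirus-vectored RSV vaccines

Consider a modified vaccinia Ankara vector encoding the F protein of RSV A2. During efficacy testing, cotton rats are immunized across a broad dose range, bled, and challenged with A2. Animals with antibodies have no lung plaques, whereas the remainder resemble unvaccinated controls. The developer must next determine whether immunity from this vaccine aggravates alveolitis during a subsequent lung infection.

Matched lung protection from a potent vector is nearly all-or-none, so antibodies and replicating virus seldom coincide. A heavier inoculum is unlikely to change this and can increase background inflammation. The remedy combines subgroup mismatch with marginal vaccination, since stronger vaccination protects across subgroups.

Titrate the vaccine in two- to threefold increments to roughly 75% seroconversion. After seven weeks, administer 10⁵ pfu of RSV B Wash 18537, and harvest lungs on day five. The Ad26 window of 2×10⁵ to 6×10⁵ particles cannot be transferred to a poxvirus, so the pilot must confirm that breakthrough occurs. Enrollment equals the required number of seropositive, infected animals divided by their pilot frequency, plus a margin.

Classify animals by prechallenge antibody, whether binding or neutralizing, and by lung culture. Compare each class with mock, prior-infection and formalin-inactivated vaccine controls, requiring significantly greater alveolitis in the last than in the other two. Retain protective doses, because pathology can occur without culturable virus. Favorable findings do not exclude enhancement in infants.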